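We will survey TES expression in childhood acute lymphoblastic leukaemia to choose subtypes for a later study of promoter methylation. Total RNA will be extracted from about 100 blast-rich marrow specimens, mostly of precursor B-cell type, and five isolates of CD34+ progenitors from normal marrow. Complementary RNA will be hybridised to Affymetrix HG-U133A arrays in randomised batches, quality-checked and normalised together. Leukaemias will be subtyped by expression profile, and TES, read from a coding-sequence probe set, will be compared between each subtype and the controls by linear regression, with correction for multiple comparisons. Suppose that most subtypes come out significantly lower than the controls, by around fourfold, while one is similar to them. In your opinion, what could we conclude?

My first thought is about the comparator. CD34+ marrow cells are a mixture of progenitors, whereas most of these leukaemias resemble B-cell precursors, so TES might simply be lower at that developmental stage. To explain the result, normal precursors would need about a quarter of the CD34+ level. I can't exclude that, although if the subtype retaining TES is also precursor B, lineage alone becomes a weaker explanation. Either way, it affects why TES is low more than which subtypes to select.

Could the difference be technical? Isolated progenitors are handled differently from blast-rich marrow, but I would expect serious RNA degradation to show in the quality checks, and randomised batches protect against hybridisation effects. The subtype that matches the controls is also reassuring, since a general preparation artefact should lower it too. Residual normal cells and array background would tend to shrink a reduction, so they are unlikely to create a fourfold one.

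I also wonder about circularity, since expression defines the subtypes. But classification draws on many genes, so one TES probe set should contribute very little.

I would conclude that TES mRNA is around fourfold lower in most of these subtypes than in normal CD34+ progenitors, while one shows no evident reduction, within its confidence interval. That is a sound basis for choosing the low subtypes for methylation analysis, with the similar one as a comparison group. Whether methylation causes the reduction remains a question for that study, where sorted normal B-cell precursors would be a useful additional control.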